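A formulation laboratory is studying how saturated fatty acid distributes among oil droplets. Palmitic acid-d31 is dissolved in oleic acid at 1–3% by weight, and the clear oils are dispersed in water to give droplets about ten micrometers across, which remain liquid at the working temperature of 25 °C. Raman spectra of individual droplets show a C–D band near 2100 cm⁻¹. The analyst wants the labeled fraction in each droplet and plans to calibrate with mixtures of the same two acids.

Prepare the standards from palmitic acid-d31 and oleic acid, as planned, and measure them as liquids at 25 °C. Matching the physical state of the sample matters most, because the C–D band responds to chain order as well as to the amount of label.

These two acids make poor references when the aim is to estimate order in the droplets of palmitate-loaded cells. Such droplets can give a narrow band at low wavenumber that liquid mixtures lack, while mixtures richer in palmitic acid tend to be uneven. That work calls for phospholipid references. Here, however, the droplets are themselves liquid solutions of one acid in the other, so the ordinary calibration applies.

1. Weigh out standards containing 0, 0.5, 1, 2, 3 and 4% palmitic acid-d31. Warm them to dissolve the solid, cool to 25 °C, and confirm that they stay clear.
2. Record several positions in each standard with the settings used for the droplets. The positions should agree within the repeatability of the instrument.
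3. Subtract the background and a local linear baseline. Integrate the C–D region from 2000 to 2300 cm⁻¹ and the oleic acid C=C band near 1655 cm⁻¹, and divide the first area by the second to obtain R.
4. Fit R = km + c, where m is the mass ratio of palmitic acid-d31 to oleic acid.
5. Process spectra from the droplet centers in the same way, taking care to subtract any water signal beneath the C=C band. Calculate m = (R − c)/k, and report the labeled mass fraction as m/(1 + m).
6. Overlay a few normalized droplet bands on those of the standards to confirm that their shapes agree. Estimate uncertainty from independently prepared mixtures treated as unknowns.

The result can be reported as composition, since the standards and droplets share both their ingredients and their state.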